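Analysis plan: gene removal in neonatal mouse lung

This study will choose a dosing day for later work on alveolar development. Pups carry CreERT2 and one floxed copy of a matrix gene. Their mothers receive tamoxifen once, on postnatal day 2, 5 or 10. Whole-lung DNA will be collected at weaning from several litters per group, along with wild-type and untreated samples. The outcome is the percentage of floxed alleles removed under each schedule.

Each dosing day will receive its own estimate at the target gene. We will not extrapolate from body weight or a reporter, since measured deletion after delivery through milk can fall tenfold or more below such predictions. That concern rests on limited kidney evidence, and lung may differ. We will nevertheless size the day 10 assay for 1% deletion.

Duplex droplet digital PCR will give R, the ratio of copies inside the floxed segment to copies outside it. With R0 from wild-type lung, percent deletion equals 200 × (1 − R/R0). Untreated samples will define the detection limit. Because 1% deletion moves R by just 0.005, values within control noise will be reported as upper bounds that assume no excised DNA remains.

Excised circles can persist and be counted as intact alleles. Every age group will therefore also undergo a recombined-junction assay calibrated against known mixtures, with wells pooled to reach 100 positives or more. Day 2 and untreated DNA will accompany each run, and results will be summarized by litter.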